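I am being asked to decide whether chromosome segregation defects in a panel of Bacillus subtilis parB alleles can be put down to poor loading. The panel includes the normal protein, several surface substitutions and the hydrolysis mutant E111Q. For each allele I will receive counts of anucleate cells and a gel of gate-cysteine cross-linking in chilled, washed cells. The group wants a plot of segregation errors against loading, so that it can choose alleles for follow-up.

These bands arise when the cross-linker joins two cysteines in a closed gate, whether or not that clamp is on DNA. In chilled cells, CTP hydrolysis keeps closed clamps rare. The normal protein will therefore give hardly any dimer despite localizing well. E111Q accumulates closed clamps even without strong parS sites, yet is less enriched at parS.

If I put dimer fraction on the horizontal axis, my healthy reference will look unloaded and E111Q will look like an excellent loader. I could end up blaming segregation errors on excess loading.

I need a different axis. I'll request ChIP-qPCR with anti-ParB serum on untagged alleles, covering parS, its flanks and a distant locus, plus images of foci. Since hydrolysis mutants spread further, I also need ChIP-seq peak widths before comparing totals. If the widths differ, I'll try summing background-subtracted signal across each enriched region as a relative measure.

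I will plot segregation errors against ChIP enrichment, label it as local enrichment, and choose the follow-up alleles from that plot.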